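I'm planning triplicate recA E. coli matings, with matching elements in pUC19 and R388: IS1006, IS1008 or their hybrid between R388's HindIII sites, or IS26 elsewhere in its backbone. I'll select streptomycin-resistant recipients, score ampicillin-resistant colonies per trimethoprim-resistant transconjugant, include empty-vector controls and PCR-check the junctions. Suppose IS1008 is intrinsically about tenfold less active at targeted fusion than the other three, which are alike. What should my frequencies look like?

IS26, IS1006 and the hybrid should give similar frequencies of ampicillin-resistant colonies per trimethoprim-resistant transconjugant, with IS1008 about tenfold lower. Empty-vector controls should be near or below detection.

pUC19 cannot transfer itself and recA blocks homologous recombination, so ampicillin resistance transfers mainly through transposase-made cointegrates, which your junction PCR should confirm as targeted.

Could IS26's different position distort the comparison? It might shift that value modestly, but a backbone insertion offers the same matching target, and scoring per transconjugant corrects for differences in transfer. More importantly, IS1008 occupies the same site as IS1006 and the hybrid, so position cannot explain its deficit. Triplicates should resolve a tenfold gap despite ordinary two- to threefold scatter.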